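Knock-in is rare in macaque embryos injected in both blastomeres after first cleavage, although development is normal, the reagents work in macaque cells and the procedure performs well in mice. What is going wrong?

The likeliest problem is timing. Two-cell injection is thought to work in mice because that stage combines a long G2 with open chromatin, favouring homologous repair. Cleaving macaque embryos may lack both, and knock-in tends to fall at two cells and further at four, even though that is closer to their genome activation. I'd inject zygotes once two pronuclei are visible, checking from about six hours after ICSI.

First, sequence the target and both junctions in the embryos you already have:

1. Frequent indels with little insertion mean that repair is limiting. Inject zygotes, and consider a linear donor with roughly 800 bp arms, or an HMEJ donor with those arms flanked by guide sites. For further gains, try suppressing competing microhomology-mediated end joining with CasRx mRNA (100 ng/µl) and four POLQ guides (50 ng/µl each), confirming knockdown by RT-qPCR.
2. Mostly wild-type sequence means that too little active Cas9 is reaching the target. Switch from mRNA to RNP, confirm delivery with fluorescent dextran, and check the parents for variants in the guide site.
3. Correct junctions without signal, if you score by fluorescence, mean that the locus may not be expressed yet. Score by genotype instead.

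The size of the stage effect at your locus is uncertain, so next round, split sibling embryos between zygote and two-cell injection with the same mix if numbers allow, and otherwise put them all into the zygote group. Expect mosaicism, so genotype whole embryos where you can. If cutting is good but insertion stays rare, try an AAV6 donor with RNP, provided that the insert and arms fit within about 4.4 kb.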